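In ancestral protein reconstruction, it is unsafe to assume that a correct guide tree and a phylogeny-aware aligner improve accuracy at every depth. In simulated divergent, indel-rich, star-like families, giving PAGAN or Clustal Omega the true phylogeny worsens ancestors near the root while improving almost all others. The same tree helps PRANK throughout and barely affects MUSCLE. MAFFT L-INS-i and E-INS-i recover the deepest ancestors best, ahead of phylogeny-aware PRANK and PAGAN.

For deep ancestors of difficult families, proceed as follows.

1. Align with MAFFT L-INS-i for one domain or E-INS-i for several. Even then, expect roughly a fifth of near-root positions to be wrong, and more at intermediate depths.
2. When using PRANK, supply the tree, which adds about ten percentage points of near-root accuracy.
3. When using PAGAN or Clustal Omega, withhold the tree for near-root targets. This avoids the loss there but costs accuracy elsewhere, so supply it for other nodes.
4. Avoid default FSA, which makes long, sparse alignments and yields ancestors with many spurious residues.
5. Reconstruct from the unedited alignment. A workable setup is FastML marginal reconstruction with maximum-likelihood indels and a nongap probability cut-off of 0.50.

The guide tree sets the order in which sequences are merged, and reconstruction treats each resulting column as homologous. Why the correct tree harms deep ancestors with PAGAN and Clustal Omega is unknown; it happens even when reconstruction uses the true tree, branch lengths and substitution model. Reconstruction tolerates overalignment (merging unrelated residues) better than underalignment (separating homologous ones), though this pattern rests mainly on FSA and has exceptions such as PRANK+F.

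To check your own family, align it with and without the guide tree and with MAFFT L-INS-i, then reconstruct the target node on the same phylogeny. Agreement means the choice matters little; otherwise, simulate on your tree, use the pipeline most accurate at that node and report disputed sites as uncertain.

The reversal and near-root ranking apply to FastML reconstructions of families simulated on 64-taxon ultrametric trees of height 1.2 substitutions per site, with sampling fraction 0.01 and indel rate 0.05. In easy families, aligner choice matters little, and MAFFT does not rescue the hardest. Real proteins, imperfect or very unbalanced trees, trimmed alignments and other reconstruction programs or indel cut-offs are untested, so carry the ranking over as a starting assumption.

By default, use MAFFT L-INS-i or E-INS-i for deep ancestors, give PRANK the tree, and withhold it from PAGAN and Clustal Omega for near-root targets.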